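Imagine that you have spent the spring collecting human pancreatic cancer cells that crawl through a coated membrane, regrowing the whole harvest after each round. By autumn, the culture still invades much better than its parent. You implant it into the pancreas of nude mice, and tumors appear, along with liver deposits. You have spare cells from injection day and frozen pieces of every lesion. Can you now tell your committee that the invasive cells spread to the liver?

You first have to learn who grew. A culture can stay invasive for months while carrying many parental-like cells, and those passengers can build almost every lesion. So find an inherited difference, such as DNA content, that separates the two populations. Measure the selected cells' share of the inoculum, then their share of the human nuclei in each tumor and liver deposit. Confirm ancestry with a copy-number marker, since ploidy can change. If they went in abundant and came out undetectable, the credit belongs to the cells you actually recovered.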